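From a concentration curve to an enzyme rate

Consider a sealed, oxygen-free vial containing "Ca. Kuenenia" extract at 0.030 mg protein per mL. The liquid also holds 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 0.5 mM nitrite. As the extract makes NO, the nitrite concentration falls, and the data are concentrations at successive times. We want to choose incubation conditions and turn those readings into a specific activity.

While turnover is steady, concentration follows C(t) = C₀ − (aP + b)t, where a is specific activity, P is protein concentration and b is the enzyme-free loss rate. Hence a = (−slope − b)/P, in nkat/mg when rates are in µM/s and P is in mg/mL.

Taking a near 0.7 predicts roughly 75 µM consumed per hour, so a clear slope calls for two to four hours.

Meanwhile NO forms and probably inhibits the enzyme. Placing 0.3 mL in a 20 mL vial gives it ample gas space and a liquid depth near a millimeter. Its escape time is approximately L²/D. With L = 1 mm and D ≈ 0.002 mm²/s, that is 500 seconds. Diffusion therefore takes minutes in an assay lasting hours, leaving little for mixing to improve.

Transport theory does not predict that shaking can actually lower activity, but this has been observed, on limited evidence and without a known cause. Therefore, incubate motionless, at 30 °C in darkness. Agitate only if parallel shaken and still vials, separately blanked, show that it increases a.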